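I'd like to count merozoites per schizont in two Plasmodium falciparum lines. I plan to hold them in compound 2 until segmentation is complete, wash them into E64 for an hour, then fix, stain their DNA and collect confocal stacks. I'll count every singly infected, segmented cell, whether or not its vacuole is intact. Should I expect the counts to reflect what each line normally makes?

Yes, though it's sensible to ask whenever all the samples are seen through a drug that acts on them. Such a treatment misleads if the quantity you want is still open to change. E64 can make vacuole rupture and host poration take around twice as long. That finding varies between labs, and should be checked against E64-free cells by anyone timing those steps.

Your cells may well be delayed too. But they will have finished dividing before E64 arrives, and opening a membrane later cannot change how many daughters lie inside. Nor does vacuole state decide which cells you count.

Use the hour in E64 as planned, count nuclei through each stack, and compare the two distributions directly.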